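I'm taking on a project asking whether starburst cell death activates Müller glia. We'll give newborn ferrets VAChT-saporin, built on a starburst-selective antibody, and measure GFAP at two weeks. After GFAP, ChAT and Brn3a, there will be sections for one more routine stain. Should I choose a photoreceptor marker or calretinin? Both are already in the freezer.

I'll be attributing a general injury response to one cell type, with antibody specificity as my assurance. But binding after fixation doesn't tell me who dies in life. Unintended victims may sit layers away, so the spare stain should expose classes I'd otherwise overlook.

Müller glia span the retina and could respond to death at any depth. In ferret neonates, this conjugate can strip out horizontal cells as completely as starburst cells, for no established reason, while photoreceptor staining stays normal. The first option could thus falsely reassure me that any gliosis reflects starburst death.

I'll choose calretinin, which labels A- and B-type horizontal cells plus some ganglion cells. In vertical sections, I'll count the horizontal cells on their own against eccentricity-matched controls. If they're depleted, I'll obtain tissue for calbindin confirmation and attribute any GFAP rise to the treatment as a whole.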